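Why not always choose the most thorough setting?

Consider a peptide coating intended to guide new mineral onto tooth enamel. In slowly depositing artificial saliva, it produces aligned crystals. In a strongly supersaturated bath, coated and bare teeth both collect disordered mineral, probably because spontaneous precipitation takes over.

Consider also spinning blood before measuring sphingosine 1-phosphate, a lipid stored in blood cells. Moderate centrifugation clears platelets and their contribution. Prolonged hard spinning nudges the value back up, possibly by squeezing lipid from red cells.

For different reasons, both procedures work best short of their maximum.

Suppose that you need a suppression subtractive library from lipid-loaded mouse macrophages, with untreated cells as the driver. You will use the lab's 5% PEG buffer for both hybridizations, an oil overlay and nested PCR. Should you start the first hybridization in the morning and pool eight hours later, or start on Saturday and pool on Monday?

The weekend incubation resembles the rich bath and the hard spin. It subtracts more completely, but leaves annealing nearly exhausted before the hybrids carrying both adapters have been made. Past about 18 hours, the penalty can be the whole library, so the same-day schedule is better as written.

This procedure, however, has a second stage that can be adjusted. The long schedule gives better enrichment, provided that extra PEG gets annealing moving again.

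1. If the buffer must stay unchanged, stop the first hybridization at eight hours.
2. Otherwise, continue for about 45 hours at 68 °C.
3. Pool without denaturing, and bring PEG to 15% with one quarter volume of 55% stock.
4. Hybridize for 24 hours, then dilute, fill in the ends and amplify.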